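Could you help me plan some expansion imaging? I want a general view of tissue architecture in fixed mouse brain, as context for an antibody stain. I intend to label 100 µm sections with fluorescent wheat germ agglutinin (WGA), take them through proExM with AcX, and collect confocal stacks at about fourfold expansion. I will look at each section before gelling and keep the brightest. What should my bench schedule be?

Choosing sections by their initial brightness could leave you with good antibody images and very little architecture. Fourfold expansion dilutes every label 64-fold, and WGA signal is also poorly retained with standard anchoring. Routing the stain through streptavidin acrylamide, which has its own gel anchors, gives a brighter result. Labs differ in what they find, so schedule a pilot first.

1. Permeabilize mildly, apply 16.7 µg/mL biotinylated WGA for 20 hours at room temperature, and wash.
2. Apply 20 µg/mL streptavidin acrylamide for 20 hours at room temperature, and wash. Keep free biotin away, since it would occupy the readout sites.
3. Treat with AcX, gel, digest and wash.
4. Add 6 µg/mL ATTO643 biotin overnight, wash and expand.

Process two neighboring sections alongside, one with your fluorescent WGA and one with these steps but no WGA. Image all three at identical settings. If your stain shows the architecture you need, keep it. If both stains are dim, examine staining and penetration before gelation. If yours is dim and the new one clearly outshines both it and the control, switch.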